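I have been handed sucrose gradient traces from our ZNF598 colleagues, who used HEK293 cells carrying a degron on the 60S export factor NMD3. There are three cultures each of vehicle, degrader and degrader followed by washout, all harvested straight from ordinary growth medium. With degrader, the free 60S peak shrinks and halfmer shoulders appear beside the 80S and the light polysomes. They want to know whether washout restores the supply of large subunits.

Can I score the halfmers? They mislead when anisomycin is used to test ZNF598 activity, because the drug produces them even in knockout cells. That job calls for scoring the shift from polysomes into 60S and 80S. These cultures received no collision-inducing drug, though, and the question concerns subunit supply. Here halfmers have their usual meaning of 40S subunits waiting for a scarce 60S partner. I will measure the shoulders and the free 60S-to-40S ratio as usual. If washout works, the shoulders should recede as the ratio returns towards the vehicle value.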